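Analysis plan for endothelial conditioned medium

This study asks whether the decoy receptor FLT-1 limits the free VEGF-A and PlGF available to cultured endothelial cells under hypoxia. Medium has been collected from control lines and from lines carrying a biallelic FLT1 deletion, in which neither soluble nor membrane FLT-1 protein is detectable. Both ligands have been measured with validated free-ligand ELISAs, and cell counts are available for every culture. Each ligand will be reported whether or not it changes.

The standard analysis compares free ligand with and without decoy activity. It can mislead when an antibody supplies the blockade, because the antibody may release one ligand while leaving another bound. Here the receptor has been deleted, so no FLT-1 complexes can persist and no displacement test is needed.

We will therefore use the standard analysis, normalizing concentrations to cell count and reporting each ligand's deletion-to-control ratio with a confidence interval. An increase will support restriction by FLT-1. An unchanged level will be reported as no detectable net effect under these conditions.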